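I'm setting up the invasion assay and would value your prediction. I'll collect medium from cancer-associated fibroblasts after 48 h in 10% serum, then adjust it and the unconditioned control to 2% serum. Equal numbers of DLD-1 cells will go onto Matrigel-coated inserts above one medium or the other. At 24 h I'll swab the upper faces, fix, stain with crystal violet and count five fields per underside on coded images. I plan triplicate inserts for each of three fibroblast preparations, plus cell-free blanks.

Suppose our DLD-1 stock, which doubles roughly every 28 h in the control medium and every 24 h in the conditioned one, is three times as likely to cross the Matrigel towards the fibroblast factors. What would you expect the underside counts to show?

Let's start with what puts a cell on the underside: either it crossed the Matrigel, or it was born from a cell that did. We have been given a threefold difference in crossing, so we need to see how much division adds.

In 24 hours, the conditioned cells go through one doubling and increase 2-fold. The controls go through 24/28 of a doubling and increase about 1.8-fold. Dividing one by the other gives us about 1.1. That is a generous allowance, because it assumes the cells feel the conditioned medium from the moment of seeding, on both sides of the membrane. For growth alone to mimic a threefold effect, we would need about 1.6 extra doublings, and we have only 0.14. So proliferation adds roughly 10% at most.

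Next we can ask whether the counts stay proportional to crossing. If most control cells crossed, or the underside became confluent, the ratio would be squeezed. But DLD-1 cells are modest invaders, and only a small fraction should get through Matrigel in 24 hours. Sparse, patchy fields are more likely than saturation, and they would make the estimate noisier without erasing the difference.

We might also wonder about serum, since the fibroblasts have used some of theirs. With both media brought to a nominal 2%, that mismatch should be small. Any dilution of the fibroblast factors is already included in the threefold response we are assuming for the medium as used.

We should therefore see about three times as many cells under the conditioned-medium inserts, up to roughly 3.3 times with the growth advantage. If controls averaged 20 cells per field, we would expect about 60 to 66, with no cells on the blanks. That increase would overwhelmingly reflect more cells crossing the Matrigel, and the assay can go ahead as planned.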